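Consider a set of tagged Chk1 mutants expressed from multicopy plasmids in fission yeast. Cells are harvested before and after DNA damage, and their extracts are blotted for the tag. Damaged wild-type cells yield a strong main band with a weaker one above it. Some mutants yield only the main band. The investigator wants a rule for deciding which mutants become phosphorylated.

Let T be the amount of Chk1 in a lane and f the fraction shifted. The upper band is visible only if fT exceeds a threshold d, which depends partly on interference from the main band.

A missing band therefore means only that f is at most d/T. A visible wild-type band shows that wild type exceeds this limit, but leaves the mutant anywhere between the limit and zero. Multicopy expression lowers f, making that interval easier to fall into.

Loading more extract soon overloads the gel and also strengthens the interfering band. We need enrichment to raise T, and a phospho-specific antibody to ignore unmodified protein. Those requirements give the procedure.

1. To establish induction and specificity, compare untreated and irradiated mutant, wild-type, S345A and vector cells. Apply 100 J/m² on filters, and allow enough recovery in medium for strong wild-type phosphorylation.
2. To preserve f, bead-beat cold in 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, adding orthovanadate and protease inhibitors. Spin gently to clear.
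3. To raise T, rotate 10 mg of protein in 500 µL with enough mouse anti-tag to deplete Chk1. After one hour at 4°C, add 50 µL of protein A beads for one more.
4. To remove other proteins, wash three times with lysis buffer. Elute by boiling for five minutes in 120 µL of 2× Laemmli buffer.
5. To read phosphorylation and recovery separately, run 55 µL on each of two 8% gels, probing with fission yeast Chk1 phospho-S345 antibody and rabbit anti-tag.

A clear induced shift, or any reproducible induced phospho-band, means "yes." An absent phospho-band means "no detectable S345 phosphorylation" only with T comparable to wild type, a responding wild type and blank negative controls. Anything else is unresolved, and other sites remain unknown.

A threshold still exists. The gain from each change is unmeasured, so use both, and suspect sensitivity if a negative mutant retains UV survival or checkpoint delay.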